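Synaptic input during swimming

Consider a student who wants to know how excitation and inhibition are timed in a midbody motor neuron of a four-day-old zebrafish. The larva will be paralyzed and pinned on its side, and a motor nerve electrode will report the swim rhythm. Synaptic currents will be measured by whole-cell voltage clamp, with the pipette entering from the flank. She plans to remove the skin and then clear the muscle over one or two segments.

Her plan is correct, because the extent of a dissection should follow from what has to reach the cell. When that is an acetoxymethyl ester calcium dye, removing muscle is needless work. In the midbody of zebrafish 4–6 days old, an hour's dye bath on skinned but otherwise intact muscle labels most of the neighboring motor neurons.

Here, however, a glass pipette must reach the cell. Its tip has to arrive clean and press directly against the membrane to form a gigaohm seal. Muscle lying in its path obscures the target and can clog or break the tip. Nor could dye loading replace the electrode, since calcium fluorescence does not separate excitatory from inhibitory currents.

The standard preparation therefore applies. With the larva anesthetized, she should skin the flank, loosen the fibers above the chosen segments, and draw them away by gentle suction, sparing the site of the nerve electrode. She should then wash out the anesthetic, approach the exposed cord under positive pressure, and patch through the window as planned.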